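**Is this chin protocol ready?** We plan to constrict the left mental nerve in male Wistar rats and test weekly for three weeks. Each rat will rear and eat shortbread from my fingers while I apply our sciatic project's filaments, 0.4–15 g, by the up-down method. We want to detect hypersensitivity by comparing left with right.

**Best answer:** Your stimulus range was chosen for a different target. A less sensitive system can stay silent across such a range and seem incapable of responding. The yeast complex CORVET, for example, barely links membranes at the signalling-lipid level used for its relative HOPS, yet works with much more.

Your underpowered input is force. Many chins will score the maximum, hiding real changes.

Keep the feeding, and train for about 12 days, but chin thresholds in eating rats average about 16–32 g. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, starting at 8 g. Also, the uninjured side's threshold can rise after surgery, mimicking hypersensitivity opposite it. Collect three baselines, and compare each side with its own baseline and with shams.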